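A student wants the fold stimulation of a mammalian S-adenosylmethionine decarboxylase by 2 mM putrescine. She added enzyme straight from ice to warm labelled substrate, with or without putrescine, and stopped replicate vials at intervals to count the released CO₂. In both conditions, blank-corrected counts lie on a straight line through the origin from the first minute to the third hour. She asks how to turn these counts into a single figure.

Trapped CO₂ is the integral of the reaction rate. Suppose an activator moves that rate from v₀ to v∞ with a first-order rate constant k. The product at time T is then

P(T) = v∞T − (v∞ − v₀)(1 − exp(−kT))/k.

The second term is the product forgone while activation develops. It matters when 1/k is comparable to the assay length or longer, and it makes the curve bend upward. Such slow activation appears to affect the Trypanosoma brucei enzyme, which is therefore warmed for about two hours, with and without putrescine, before receiving substrate.

The student's lines, however, pass through the origin and keep one slope from the first minute to the third hour. Activation was complete too early to leave a measurable deficit. The second term drops out, leaving P(T) = v∞T with putrescine and P(T) = v₀T without it.

Counts are proportional to product by the same factor in both conditions, so

fold stimulation = v∞/v₀ = slope with putrescine / slope without putrescine.

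She should fit the two lines and report that ratio, stating the substrate concentration. Her existing data suffice, and no preincubation is needed.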